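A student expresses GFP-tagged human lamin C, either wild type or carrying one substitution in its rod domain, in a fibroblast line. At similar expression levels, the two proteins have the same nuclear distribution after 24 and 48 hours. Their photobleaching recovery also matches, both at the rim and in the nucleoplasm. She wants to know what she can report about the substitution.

**1. What would most people do first?**
They would compare localization and recovery directly with wild type and report no detectable difference.

**2. When can that mislead, and does it here?**
It can mislead with farnesylated lamins, whose membrane anchor may keep a defective mutant immobile at the rim. Those need parallel nonfarnesylatable constructs. Lamin C has no CaaX motif and is never farnesylated, so the direct comparison stands.

**3. What should she write?**
She should report that the substitution did not detectably alter localization or mobility in these cells, which also contain endogenous lamins.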